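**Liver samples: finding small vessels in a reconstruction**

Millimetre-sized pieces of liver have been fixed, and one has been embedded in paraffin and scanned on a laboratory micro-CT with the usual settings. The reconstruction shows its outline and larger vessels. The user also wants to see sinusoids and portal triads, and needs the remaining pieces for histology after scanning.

**Likely cause:** Tissue and wax differ little in density, so smaller voxels alone may not help.

**First action:** Rescan a narrow, unstained core with a long acquisition, drift correction and phase retrieval. This can resolve cells, although performance is inconsistent across laboratories, especially for liver. Judge yours against stained sections of that core.

**If contrast stays poor:** Fill the spaces with air, which gives about three times the density difference. Skip eosin. Acidify formaldehyde-fixed tissue with acetic acid, rinse in phosphate-buffered saline followed by ultrapure water, and dehydrate in ethanol. Snap-freeze, then dry to constant mass in an ethanol-compatible freeze-dryer. Secure the piece in a closed, dry, thin-walled holder and scan with several voxels per sinusoid width. Afterwards, rehydrate and embed in paraffin for H&E and immunostaining.

**Side effect:** Pieces may end up at two-thirds of their length, or around 30% of their volume, with their organisation mostly intact.

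**Verification:** Support for this remedy is mainly qualitative, so try spares first. Confirm that sinusoids are continuous, record shrinkage, inspect for cracks and ice damage, and test antibodies alongside routinely processed tissue.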